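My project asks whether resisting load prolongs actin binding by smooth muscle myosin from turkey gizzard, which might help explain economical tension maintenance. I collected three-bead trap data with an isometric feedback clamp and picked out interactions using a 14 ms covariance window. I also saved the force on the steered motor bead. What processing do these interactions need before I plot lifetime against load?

Your events appear because attachment damps the beads' common motion. In a feedback clamp, that motion can return momentarily without release, making one long interaction resemble several shorter ones. This could mask the prolongation you are seeking, even if your detector requires complete covariance recovery.

The evidence comes from cardiac myosin, so look in your own traces for brief covariance peaks during sustained load. If there are none, no repair is needed.

Otherwise, take the unfiltered events and find the resting motor-bead force and its noise in long unbound periods nearby. Erase a gap only when it is under 28 ms (two windows) and force does not come back to that resting range. Leave all other gaps intact.

Then discard interactions below 28 ms, allowing for this in rate fits. Calculate load without the outer 2 ms at either end, relative to the settled baseline after the last release.

Record the fraction joined and try other gap limits. Be cautious near zero load, or if your clamp relaxes slowly enough to hide rebinding.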